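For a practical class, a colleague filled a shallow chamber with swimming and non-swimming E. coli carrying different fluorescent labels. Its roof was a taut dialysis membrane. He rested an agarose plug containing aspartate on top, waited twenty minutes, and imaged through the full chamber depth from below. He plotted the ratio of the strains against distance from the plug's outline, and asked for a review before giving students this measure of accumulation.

The question for any such ratio is whether the reference cells had the chance to occupy the region being measured. They may not when a suspension is loaded around a plug that has already set inside the chamber. A stagnant layer of cell-free liquid probably stays against the gel, and swimmers enter it in seconds while non-swimmers can take hours. The denominator then approaches zero, and swimming, non-responding cells are needed as the baseline.

In this chamber, both strains were in place before the source arrived, and the plug sits on the other side of a membrane. The suspension never had to displace liquid around a gel. Aspartate diffuses into a space that is already populated, so the non-swimmers are a reasonable record of the starting distribution. He can proceed in the ordinary way.

1. Mark the plug's outline in a transmitted-light image, and use it as zero distance for both colours.
2. Count each strain in narrow bands following that outline. Keep using the full depth, because non-swimmers can settle, and divide the counts by band area.
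3. Divide each strain's profile by its own density far from the plug. This removes any difference in the amounts mixed together.
4. Divide the normalized swimmer profile by the normalized non-swimmer profile. A value of one means no enrichment relative to the distant suspension, and larger values mean that swimmers have accumulated.
5. Repeat in about four independent chambers, imaging at the same interval after placing the plug. Average opposite sides within each chamber, and report the variation between chambers.
6. Include the usual buffer-only plug to establish that any accumulation depends on aspartate.

His choice of reference suits the way the chamber was assembled, and the class can use it.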